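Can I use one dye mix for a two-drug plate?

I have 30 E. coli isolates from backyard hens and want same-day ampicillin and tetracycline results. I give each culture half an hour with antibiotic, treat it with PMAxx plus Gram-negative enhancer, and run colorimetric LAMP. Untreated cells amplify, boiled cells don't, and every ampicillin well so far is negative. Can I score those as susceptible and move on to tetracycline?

Best answer: Mark those wells indeterminate for now. After ampicillin exposure, the enhancer can erase the signal even from resistant E. coli. The dye reports permeability, which need not mean death. Your untreated and boiled cells never met the drug, so they cannot reveal this.

Don't drop the enhancer everywhere, though. Without it, tetracycline-susceptible cells can look resistant, presumably because their membranes stay intact.

Take a known resistant and a known susceptible strain for each drug, at about 10^7 CFU/mL. Incubate for 30 minutes at 37°C with and without 16 µg/mL ampicillin or 8 µg/mL tetracycline. Split into no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Allow 10 minutes in darkness, illuminate for 10 minutes on ice, and amplify alongside heat-killed and no-template controls.

Keep whichever condition leaves exposed resistant cells near the live signal and turns susceptible cells negative. Expect dye alone for ampicillin and added enhancer for tetracycline, although the evidence covers few strains. Then repeat your isolates with both exposed controls on every plate, and confirm by broth microdilution.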